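A thing declared dead can retain enough activity to spoil a baseline. I met this twice in today's reading.

Dry soil given a heavy dose of radiation can still hold resistant bacteria. Once it is wetted they may multiply, and their colonies get counted as the strain that the experimenter added.

In deuterium magnetic resonance imaging, lights that are switched off can still emit radio noise, probably from live power supplies. An on/off comparison misses whatever is common to both states. The mechanisms differ, but neither blank is empty.

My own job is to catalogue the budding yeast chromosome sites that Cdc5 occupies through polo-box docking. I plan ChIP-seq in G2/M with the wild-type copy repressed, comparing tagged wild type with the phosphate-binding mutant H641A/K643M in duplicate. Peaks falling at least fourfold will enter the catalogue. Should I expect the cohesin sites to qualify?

My blank is also something disabled on trust, and whatever survives in it will narrow the contrast. The mutant is my irradiated soil, and docking shared by both strains is the noise that the switch never removes. Real docking sites would be filed as independent.

For cohesin sites, that is what I should expect. Mutating the phosphate pincer alone leaves about 50–70% of their signal, a twofold fall at best, although they depend almost entirely on the polo-box.

I'll use W517F/V518A/L530A instead, because altering the peptide-binding cleft nearly empties these sites. I can't remove docking permanently, as I might autoclave soil, since this allele won't support growth. So I'll repress the wild-type copy for about 30 minutes in G1, release into the arrest under continued repression, and verify equal protein levels.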